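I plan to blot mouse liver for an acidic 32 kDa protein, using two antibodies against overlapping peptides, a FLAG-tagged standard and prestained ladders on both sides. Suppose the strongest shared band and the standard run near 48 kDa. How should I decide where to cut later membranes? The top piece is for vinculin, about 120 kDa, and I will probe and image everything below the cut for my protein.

A crooked cut is the obvious concern, but ladders on both edges give you a line to follow.

Your evidence for the protein's position does come from checks that can err together. Overlapping antibodies may share a strong off-target, and a tag can slow the standard enough to match it, while the true protein runs faintly underneath. That causes harm when someone must choose among the bands, and each then needs its own test.

Your cut makes no such choice. You are keeping the whole lower membrane, so the protein lands on the same piece whether it runs at 48, 40 or 32 kDa.

Use the prominent band and standard as your guide, as usual. Cut straight across at the 75 kDa markers, leaving generous room on either side, and probe the top for vinculin and the bottom with your antibodies.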